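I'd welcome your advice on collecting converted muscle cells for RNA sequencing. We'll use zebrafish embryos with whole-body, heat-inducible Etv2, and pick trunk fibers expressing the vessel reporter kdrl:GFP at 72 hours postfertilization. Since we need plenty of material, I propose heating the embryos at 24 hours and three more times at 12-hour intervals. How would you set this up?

Green fibers appear when a burst of Etv2 turns on vessel genes in young muscle, which stops responding after about 30 hours postfertilization. Further bursts don't simply add to the yield. In your line, four at 12-hour intervals leave no green fibers at 72 hours, for reasons still unclear, so you would have nothing to pick. One burst does leave them. Heat once, at 24 hours, for 30 minutes at 38.5°C, then hold the embryos at 28.5°C until collection. Get your extra material by setting up more crosses.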